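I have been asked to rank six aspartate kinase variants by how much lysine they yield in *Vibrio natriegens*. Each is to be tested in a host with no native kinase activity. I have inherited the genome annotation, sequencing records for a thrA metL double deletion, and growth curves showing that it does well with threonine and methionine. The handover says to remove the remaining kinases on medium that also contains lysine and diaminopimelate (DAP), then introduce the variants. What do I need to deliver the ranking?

Growth of a partial knockout says nothing about DAP rescue while another isozyme still feeds the pathway. This organism has at least four aspartate kinases, so my double mutant still makes its own DAP. Feeding DAP apparently cannot cover a complete loss, perhaps because uptake is poor. The empty host on which my ranking depends is probably unobtainable.

I will list every kinase and, before removing the last, introduce a constitutively expressed one on a curable helper. It needs an origin and marker compatible with the editing plasmid, and it must lack the guide target and homology arms. I will delete while selecting for both plasmids, then verify every locus by outside-primer PCR and sequencing.

The evidence comes from just one background, so I will also attempt the edit with empty vector on supplemented medium. Success only with the helper would implicate failed rescue.

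Each variant must then enter before the helper leaves. I will confirm helper loss before measuring lysine, because leftover helper kinase would distort the ranking.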